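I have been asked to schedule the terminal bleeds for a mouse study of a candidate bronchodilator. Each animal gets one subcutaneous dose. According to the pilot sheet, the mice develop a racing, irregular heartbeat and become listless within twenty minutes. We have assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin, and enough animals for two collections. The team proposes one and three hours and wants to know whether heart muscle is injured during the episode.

Would those times miss anything? They could if illness took days to appear, because markers can rise while mice look healthy and normalize before they sicken. Then I would sample at about 24 and 48 hours. These mice, however, show cardiac signs within twenty minutes, so there is no long silent interval to search. I will book one and three hours as proposed, with time-matched vehicle controls bled identically. Marker timing varies between labs, so I will check how troponin changes between our two collections and limit my conclusion to those times.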